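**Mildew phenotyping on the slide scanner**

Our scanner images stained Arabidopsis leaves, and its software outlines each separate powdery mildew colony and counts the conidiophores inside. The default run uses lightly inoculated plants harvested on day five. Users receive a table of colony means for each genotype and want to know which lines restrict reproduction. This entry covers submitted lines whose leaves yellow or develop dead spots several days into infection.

Most users first scan more colonies from the default run. Extra images cannot reveal resistance that has not yet begun, and low spore loads can delay the necrosis associated with it.

1. Inoculate mutants and wild type together at about 100 conidia/mm², confirmed on agar-coated coverslips, to encourage an earlier, stronger response.
2. Harvest and stain on day seven, using at least ten plants per genotype. This allows tissue death time to affect a fungus that requires living cells.
3. Turn off colony outlining, because colonies fuse at this density. Count mature conidiophores in five random 0.16 mm² tiles per leaf and divide by 0.8 mm².
4. Disable filters that discard necrotic or fungus-free tiles, since these may hold the effect you seek.
5. Submit a companion batch at 1 conidium/mm² for the default run, which still detects early resistance.
6. Analyze by plant and repeat the inoculation, because tiles are not independent replicates.
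7. Check that lesions appeared about three days before harvest, and only on inoculated plants. These settings reflect one mutant, so yours may need a different date.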